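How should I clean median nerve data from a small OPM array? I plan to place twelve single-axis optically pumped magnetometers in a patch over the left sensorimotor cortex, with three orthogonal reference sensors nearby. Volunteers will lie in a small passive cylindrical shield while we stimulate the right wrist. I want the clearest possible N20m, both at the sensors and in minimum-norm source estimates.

Each channel records brain field plus interference, some of which survives reference regression. First-order homogeneous field correction (HFC) subtracts whatever looks uniform across your patch, including brain signal. Expect it to roughly halve the sensor N20m while generally raising sensor and source signal-to-noise ratio (SNR), because noise falls proportionally further. Choosing the taller waveform would mislead you.

Notch out mains, filter at 3–150 Hz, drop bad channels and regress out the references. Make two copies, apply HFC to one, and epoch both, keeping channels, trials and inverse method identical.

For each volunteer, calculate SNR = |peak mean − baseline mean| / baseline standard deviation. A 3 ms peak window and a baseline from −0.2 to −0.1 s work. Compare the highest values across sensors and across source regions, and note where they fall. Judge those locations across the group, since individuals vary.

Keep HFC if SNR generally rises and peaks around the expected central areas, despite the smaller response. Report both versions if results are mixed, and otherwise leave it out.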